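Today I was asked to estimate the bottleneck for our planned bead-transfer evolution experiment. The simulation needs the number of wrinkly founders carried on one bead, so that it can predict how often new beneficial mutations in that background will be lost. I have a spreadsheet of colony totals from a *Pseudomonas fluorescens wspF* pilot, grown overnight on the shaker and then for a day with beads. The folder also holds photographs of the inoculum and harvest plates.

I cannot equate those totals with wrinkly founders. Two days feels brief, but smooth cells, probably suppressors spared the matrix bill, may already supply around a third of the colonies, even from beads. That would make my wrinkly bottleneck too wide and my predicted losses too rare. Since that proportion is poorly established, I will score our photographs and calculate smooth / (smooth + wrinkly) for each inoculum and harvest. The simulation gets total colony-forming units × (1 − harvest smooth fraction). The inoculum fractions will tell me whether it must also start with two types.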